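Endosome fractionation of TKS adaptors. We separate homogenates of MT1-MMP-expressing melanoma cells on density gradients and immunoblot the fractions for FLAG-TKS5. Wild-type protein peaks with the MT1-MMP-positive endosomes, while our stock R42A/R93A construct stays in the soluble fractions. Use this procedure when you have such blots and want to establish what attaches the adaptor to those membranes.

1. **Run R42A and R93A on separate gradients.** The stock construct disables two functions, so its solubility cannot identify the attachment. R42A has no detectable phosphoinositide binding but largely keeps MT1-MMP association and endosomal residence. R93A still binds lipid fairly well but loses the other two properties.
2. **Verify both activities for each construct.** Perform lipid strips and MT1-MMP co-immunoprecipitations with whole protein and the PX domain alone, because a plasmid label does not establish what a mutation disrupts.
3. **Divide endosomal signal by total recovered signal.** Scoring bands as present or absent hides partial losses. Match MT1-MMP expression, since extra partner can drive recruitment.
4. **Treat cells expressing wild type with 6 µM SAR405 for 15 minutes before harvest.** This tests PI3P without altering the adaptor.
5. **Compare intact and tailless MT1-MMP in knockout cells.** Endogenous protease would mask the tail requirement.
6. **Assign a lipid contribution when R42A and SAR405 agree.** Confirm its size by imaging, since weakly held protein can dissociate during centrifugation.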